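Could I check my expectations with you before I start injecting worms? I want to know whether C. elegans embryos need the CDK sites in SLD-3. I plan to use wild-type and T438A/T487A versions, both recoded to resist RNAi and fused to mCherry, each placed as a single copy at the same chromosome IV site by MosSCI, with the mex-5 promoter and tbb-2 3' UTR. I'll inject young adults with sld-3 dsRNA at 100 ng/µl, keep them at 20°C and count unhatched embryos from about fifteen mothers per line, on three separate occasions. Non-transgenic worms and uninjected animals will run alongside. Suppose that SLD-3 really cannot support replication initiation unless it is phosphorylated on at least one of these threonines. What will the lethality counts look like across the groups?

Expect nearly all embryos to die from injected non-transgenic and T438A/T487A mothers, and most to hatch from injected mothers carrying the wild-type transgene. Uninjected groups should stay near background, roughly a few percent unhatched.

Once RNAi has cleared the maternal SLD-3, after about a day, embryos depend on the recoded copy, and the double mutant cannot initiate replication. Without injection, endogenous protein covers for it.

Could the mutant simply be expressed too weakly? It would need a substantial shortfall, and your lines share the insertion site, copy number, promoter and UTR. Two alanine substitutions are unlikely to cause that, and mCherry would reveal a silenced line. Go ahead and inject.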